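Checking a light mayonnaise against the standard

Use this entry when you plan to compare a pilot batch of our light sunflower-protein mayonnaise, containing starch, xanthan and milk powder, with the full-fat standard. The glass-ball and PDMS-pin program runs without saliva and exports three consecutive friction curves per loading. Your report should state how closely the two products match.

1. Save all three curves. Friction can drop with each sweep, proportionally more in the light product, so omitting the first can suggest a false match.
2. Replicate with fresh loadings, cleaning and drying between them, because repeat sweeps of one sample are not independent.
3. At each speed, average only matching sweep numbers, because mixing them can dilute the product difference.
4. Plot both products by sweep number and loading order to expose any changing gap.
5. If drift reappears with each loading, report every sweep separately, including the first.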